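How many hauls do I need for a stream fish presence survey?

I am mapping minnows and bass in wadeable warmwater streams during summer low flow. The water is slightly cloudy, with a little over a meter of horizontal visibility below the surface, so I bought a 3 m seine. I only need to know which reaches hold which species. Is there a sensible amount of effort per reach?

Before adding hauls, try snorkeling. For open-swimming chub, dace and bass that you can recognize underwater, it often gives double or triple the detections of a seine that size, though sometimes they come out even. Slight cloudiness is no reason to choose the net. It hurts both methods, and snorkeling tends to stay ahead at around a meter. Deeper water helps only the snorkeler.

Cover 100 to 200 m in good daylight, heading upstream at roughly 2 m per minute, at least twice per season. Evidence for other minnows is thin, so check some reaches by seining afterward.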